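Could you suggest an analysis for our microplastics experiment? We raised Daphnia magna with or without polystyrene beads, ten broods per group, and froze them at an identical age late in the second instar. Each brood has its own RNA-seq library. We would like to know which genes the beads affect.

First establish each brood's molt phase from kkv and nvd1, which rise before molting. Equally old broods can differ in phase, so any lag under beads could masquerade as gene repression. These markers are borrowed from D. pulex, so check that they track together across your expression PCA. If they reveal sub-stages, compare only within those containing replicates of both groups. Take the first principal component of their variance-stabilized counts as phase, and test `~ phase + treatment` against `~ phase` by likelihood ratio. Without overlapping scores, beads and phase are inseparable.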